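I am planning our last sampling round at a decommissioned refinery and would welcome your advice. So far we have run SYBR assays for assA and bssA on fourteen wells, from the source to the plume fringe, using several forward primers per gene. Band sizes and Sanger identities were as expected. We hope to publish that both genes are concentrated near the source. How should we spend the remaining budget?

Spend it first on clean wells and amplicon deep sequencing. Primer mixtures can generate many unrelated products that pass unnoticed on gels and Sanger traces yet contribute SYBR signal. Until checked, your gradient rests on possibly inflated counts.

**In the field,** sample uncontaminated wells in the same aquifer to establish each assay's background. Also collect water for alkylsuccinates and benzylsuccinates, since genes indicate only potential.

**At the bench,** sequence both products from high, low and clean wells. Every primer needs an adapter and must retain its share of the mixture.

**In the analysis,** cluster merged, quality-filtered reads at around 97% and query a general nucleotide database. Shortlist clusters with at least 70% identity and coverage to known targets. Verify their annotations and their placement among trusted references, using pyruvate formate lyase as outgroup.

**Before publishing,** scale each count by its proportion of target reads, treating unresolved reads first as off-target and then as target. Present this as a sensitivity analysis. A low proportion, or source wells falling to background, calls for new primers based on confirmed site sequences.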